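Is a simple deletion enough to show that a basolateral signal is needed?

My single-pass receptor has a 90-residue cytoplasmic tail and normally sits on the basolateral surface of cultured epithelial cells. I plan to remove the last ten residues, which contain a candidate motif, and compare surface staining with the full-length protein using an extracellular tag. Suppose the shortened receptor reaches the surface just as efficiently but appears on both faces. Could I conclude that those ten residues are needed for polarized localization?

Yes, that is the right reading.

Truncations can mislead when the cut is flush with the last transmembrane helix and removes the basic residue beside it. In wild-type mouse rods, rhodopsin cut that way stays in the endoplasmic reticulum even with its working targeting motif attached. The failure then gets blamed on the motif or on the missing domain.

Your cut leaves 80 native residues after the helix. Whatever basic residues flank the membrane are still there, with their usual neighbors, so neither the anchoring of the helix nor the context at the membrane junction has been altered. You also aren't moving a motif up against the membrane. And in the outcome you describe, the receptor leaves the endoplasmic reticulum and reaches the surface normally, losing only its preference for one side.

Go ahead with the two constructs. Calculate basolateral signal divided by total surface signal for each, and report the drop as evidence that the last ten residues are required for normal basolateral localization in these cells.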